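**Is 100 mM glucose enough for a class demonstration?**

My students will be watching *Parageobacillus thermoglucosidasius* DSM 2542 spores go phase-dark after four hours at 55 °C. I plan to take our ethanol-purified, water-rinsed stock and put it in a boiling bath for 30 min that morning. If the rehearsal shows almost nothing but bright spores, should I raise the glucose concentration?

**Best answer:** Fields of bright spores arise when this strain is heated after ethanol purification. Either treatment activates it on its own, but the two in that order essentially abolish germination in glucose or lactose. Your sugar concentration is already sufficient for spores activated once.

The boiling bath belongs with spores that have been washed in water without ethanol. Yours received their activation during purification, so hand the class unheated stock, keep the glucose at 100 mM, and have them count grey and dark spores after the four hours.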